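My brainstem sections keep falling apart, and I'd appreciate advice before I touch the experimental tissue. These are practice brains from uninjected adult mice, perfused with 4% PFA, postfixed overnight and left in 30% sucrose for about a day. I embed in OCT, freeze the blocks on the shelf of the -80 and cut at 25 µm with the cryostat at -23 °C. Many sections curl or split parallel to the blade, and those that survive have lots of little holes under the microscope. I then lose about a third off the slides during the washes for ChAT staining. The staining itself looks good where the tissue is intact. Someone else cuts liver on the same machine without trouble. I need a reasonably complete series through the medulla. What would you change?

The holes are most likely ice damage from incomplete cryoprotection and slow freezing, and the splitting suggests a block that is too cold. I'd change these things:

1. Leave brains in 30% sucrose at 4 °C until they sink, usually two to three days.
2. Blot off the sucrose, embed in OCT and freeze in isopentane chilled on dry ice to about -45 °C. Powdered dry ice also works.
3. Equilibrate the block in the cryostat for 30 to 60 minutes and cut at about -18 °C. If splitting or curling persists, fit a fresh blade and adjust the anti-roll plate.
4. Use Superfrost Plus or gelatin-coated slides, dry the sections for at least two hours, and wash gently without a shaker.

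Try this on one practice brain and inspect a few sections before staining. Warming an old block makes a useful comparison, since the splitting should improve while the holes remain. If properly frozen tissue still has holes, check for excessive perfusion pressure.

If sections keep lifting, cut at 40 µm and stain them free-floating, collecting into ordered wells to preserve the series. Nick one side of the medulla first so you can tell left from right.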